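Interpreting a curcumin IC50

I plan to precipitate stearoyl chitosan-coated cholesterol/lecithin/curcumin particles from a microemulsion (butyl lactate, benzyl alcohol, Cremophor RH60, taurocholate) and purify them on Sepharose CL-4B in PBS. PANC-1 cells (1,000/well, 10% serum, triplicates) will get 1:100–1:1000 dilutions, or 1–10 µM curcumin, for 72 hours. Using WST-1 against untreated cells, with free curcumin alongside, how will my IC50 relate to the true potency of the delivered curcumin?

My first thought is that untreated cells cannot separate curcumin's effect from the carrier's, so I need to estimate how much else reaches the wells. Benzyl alcohol, butyl lactate, taurocholate and Cremophor can all damage cells, but the solvents and bile salt generally need high micromolar to millimolar concentrations. Sepharose CL-4B should put the particles in the void volume, well ahead of small molecules and most micelles, and at least a hundredfold dilution follows. Harmful carryover would take a badly overloaded column or very broad pooling.

The particles themselves remain. If I assume roughly 5–10% loading, 10 µM curcumin, or 3.7 µg/mL, brings about 35–70 µg/mL of carrier. That is mostly cholesterol and lecithin, which cells usually tolerate at this level in 10% serum. Chitosan's membrane toxicity depends on positive charge, much of which is lost at pH 7.4, and it is only a coating. To distort the IC50 substantially, the carrier would have to inhibit growth appreciably at mid-range doses, which I think unlikely. Blank particles at matching dilutions would confirm this cheaply.

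I therefore expect your IC50 to be a fair measure of the potency of curcumin delivered in this formulation, with little contribution from carrier toxicity, provided doses are based on curcumin assayed after the column. I would read a lower value than free curcumin's as better delivery or protection from degradation over 72 hours. If either curve fails to reach 50% inhibition, as free curcumin's may, report its IC50 as above 10 µM.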